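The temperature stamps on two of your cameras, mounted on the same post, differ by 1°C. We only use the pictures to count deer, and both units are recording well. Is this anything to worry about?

No, a 1°C difference is normal and won't affect your deer counts. The stamp is an approximate reading from inside the housing, so small differences between sensors, or a little more sun on one camera, easily account for it. You can keep using both as they are.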